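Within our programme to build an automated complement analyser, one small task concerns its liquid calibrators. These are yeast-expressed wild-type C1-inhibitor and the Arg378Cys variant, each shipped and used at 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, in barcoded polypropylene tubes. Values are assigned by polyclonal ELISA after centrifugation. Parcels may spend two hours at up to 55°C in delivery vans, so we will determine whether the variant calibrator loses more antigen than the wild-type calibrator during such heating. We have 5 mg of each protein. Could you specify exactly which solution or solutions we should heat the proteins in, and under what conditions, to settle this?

We need to be clear about what a loss would mean. C1-inhibitor is a serpin, and at 55°C it may polymerise or aggregate, with the variant possibly more susceptible. Those processes depend on concentration and on what else is in solution. If we were asking about patient samples, heating in buffer could mislead us, since plasma proteins might protect the inhibitor or precipitate with it. But what travels in the van is purified protein in PBS with polyethylene glycol, so plasma or added albumin would test a product we do not ship.

Could adsorption distort the comparison? At 250 μg/ml, the wall should take only a small fraction, and if we keep the real tubes and fill volume, whatever it takes is a true shipping loss. The same goes for any effect of the polyethylene glycol. Phosphate changes pH little on warming, and closed caps limit evaporation.

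We might also worry that soluble polymers will survive centrifugation and react differently with the polyclonal antibodies. That would matter if we were inferring folding or activity, but our values are assigned by this very spin and ELISA, so the reading is the quantity we care about. Comparing each protein with its own unheated control cancels any starting difference in antibody recognition.

Two full hours at 55°C represents the stated worst case. Material is no constraint, since 5 mg makes 20 ml, enough for twelve tubes even with a 1 ml fill.

We should heat both proteins only in their shipping formulation, at 250 μg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, in capped, normally filled barcoded tubes. For each protein, hold six tubes at 55°C for two hours and six at normal storage temperature. Bring all to assay temperature, centrifuge and assay together as usual, then compare the fractions retained. We can be confident this answers the shipping question.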